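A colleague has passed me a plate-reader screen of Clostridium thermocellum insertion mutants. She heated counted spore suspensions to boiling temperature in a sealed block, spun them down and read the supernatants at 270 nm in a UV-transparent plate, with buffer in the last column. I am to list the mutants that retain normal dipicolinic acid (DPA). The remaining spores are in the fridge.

Those buffer wells can't tell me what else each suspension contributes. A mutant lacking DPA might match the parent through other UV absorbers, even unheated. How often that happens in this organism is uncertain, so I need to look.

I'll rerun every preparation as matched aliquots, one boiled and one kept at 37°C for the hour, and calculate boiled minus unboiled A270 well by well. Both sets of supernatants will also get terbium fluorescence readings, with standards and spike checks. Only mutants confirmed that way go down as normal.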